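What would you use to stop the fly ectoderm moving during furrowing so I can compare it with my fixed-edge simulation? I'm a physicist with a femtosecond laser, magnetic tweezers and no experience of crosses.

Use the femtosecond laser to cauterize the lateral ectoderm onto the vitelline membrane, the stiff shell around the embryo. This approximates a fixed edge. Tweezers pull locally, so they are better for measuring your model's material parameters.

1. Request a stable membrane marker stock, such as Gap43-mCherry, which needs no crosses.
2. Collect eggs for an hour, age them about two hours at 25 °C, dechorionate in 50% household bleach for two minutes, and rinse well.
3. Choose embryos in late cellularization and focus where the cell apices meet the shell. Just 2 to 5 µm deeper gives an anchor that resists at first, then detaches, presumably because the bond is weaker.
4. Write a 150 to 200 µm line along each flank, parallel to the long axis and equidistant from the ventral midline, refocusing to follow the curvature. With a near-infrared oscillator, try 100 mW and tens of milliseconds per spot, increasing until cells stick without persistent bubbles.
5. Image every 20 to 30 seconds alongside untreated controls, keeping embryos whose scars stay still relative to the shell throughout invagination. The flanks barely move early on, so even weak anchors look sound then.

Use the measured scar positions as your simulation's boundaries, for only as long as they hold. Only the apical surface is pinned, so deeper tissue can still shear, which matters if your model clamps the full thickness. Practise on one flank first, because a furrow displaced towards that side is a handy sign that the anchor holds.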